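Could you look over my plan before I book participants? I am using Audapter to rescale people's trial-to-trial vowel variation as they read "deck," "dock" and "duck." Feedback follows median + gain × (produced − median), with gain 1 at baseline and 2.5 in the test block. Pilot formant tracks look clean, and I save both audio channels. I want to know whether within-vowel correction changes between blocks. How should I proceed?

Most people would keep the planned gain and compare centering between blocks, and that is right here. Settings become misleading when you shrink variability, because processing errors can swamp the little deviation meant to remain. Your gain of 2.5 enlarges deviations well beyond those errors, so delivery should be close to nominal.

Run the sessions with your routine check of the output audio. For each trial, subtract mid-vowel distance to the median from early distance to the median. Average by speaker and block, then make a paired comparison.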